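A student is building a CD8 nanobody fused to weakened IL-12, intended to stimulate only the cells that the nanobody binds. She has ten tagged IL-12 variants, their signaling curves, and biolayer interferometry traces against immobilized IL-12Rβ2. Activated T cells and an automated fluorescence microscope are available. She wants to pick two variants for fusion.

**Can the traces identify the best candidates?**

No. A variant that binds IL-12Rβ2 poorly may still attach to cells through IL-12Rβ1. It is then already anchored, so the nanobody probably adds little.

**What should she measure?**

She should titrate nanobody-free variants and wild type on cells carrying both chains, image the bound tag, and subtract receptor-negative background.

**Which variants should advance?**

She should choose those that have largely lost cell binding yet signal at high doses. Supporting evidence is limited, so she should then compare CD8-targeted and irrelevant-nanobody fusions directly.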